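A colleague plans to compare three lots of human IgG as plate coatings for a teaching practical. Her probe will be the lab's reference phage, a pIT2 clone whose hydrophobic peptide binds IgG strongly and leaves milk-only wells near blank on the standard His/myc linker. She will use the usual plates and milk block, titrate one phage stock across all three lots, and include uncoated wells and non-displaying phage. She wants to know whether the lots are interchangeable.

The plan is sound with the existing clone. A hydrophobic peptide in pIT2 does deserve a moment's thought, because the 27-residue tagged linker can make a selective peptide bind milk-blocked wells that hold no target. When that happens and non-displaying phage stay low, the peptide should be moved onto three alanines before anyone rejects it. That change is known to reduce background and retain binding for one IgG ligand.

Here, however, the reference phage already leaves milk wells near blank on the long linker, and she is keeping the same plates and blocker. There is no background problem for a shorter spacer to solve. Recloning would take time, remove both tags and replace a familiar reagent with one needing fresh validation.

She should coat all lots at the same concentration, run replicate dilutions on the same plate, and develop them for the same time. The uncoated wells and control phage will serve as ordinary checks on the run. She can go ahead in standard pIT2 and accept the lots whose curves agree within the assay's normal variation.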